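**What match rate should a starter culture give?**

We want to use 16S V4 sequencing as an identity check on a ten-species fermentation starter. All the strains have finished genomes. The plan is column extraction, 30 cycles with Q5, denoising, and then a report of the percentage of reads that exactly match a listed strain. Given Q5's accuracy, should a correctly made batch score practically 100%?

**Best answer:** You're forecasting total failures from a specification for just one way of failing. Where another route exists, it sets its own limit on the score, however good the specification is.

A read can miss your list because a base was miscopied, or because a half-finished copy of one species was extended on another. Q5's rating addresses only the former. The latter gives a chimera, and your ten species supply the partners. As a rough guide from sparse evidence, expect around 8% chimeric reads before filtering, depending on the mixture. A perfect batch could fall several points short and be rejected as contaminated.

Higher fidelity does not mean fewer chimeras. AccuPrime makes about twice Q5's base errors but nearer 1% chimeras, and nobody has established why. Denoising repairs most of those base errors, while adding a chimera caller would only partly rescue your score.

Mix DNA from your pure strains and amplify it with Q5, AccuPrime and KAPA HiFi at 30 cycles and a couple of lower settings. Compare the reads with both the true sequences and every possible two-parent hybrid. Adopt the conditions with few chimeras, low denoised error and sufficient product, and set your pass mark from their measured match rate.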